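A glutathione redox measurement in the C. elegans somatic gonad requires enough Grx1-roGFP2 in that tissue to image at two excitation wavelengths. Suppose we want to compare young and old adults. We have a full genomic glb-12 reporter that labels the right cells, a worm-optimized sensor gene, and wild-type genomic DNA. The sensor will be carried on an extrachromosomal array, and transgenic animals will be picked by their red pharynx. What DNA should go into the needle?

The usual design puts the sensor between the glb-12 flanks, but these drive somatic gonad expression only in the presence of the gene's native introns. The remedy follows from how the signal arises.

First, fluorescence requires transcription in the imaged cell. The pharyngeal marker has its own promoter, so it says nothing about the gonad.

Second, the genomic reporter supplied both flanks and introns. Swapping the coding region removes the introns, and synthetic ones boost general expression without restoring their tissue-specific input.

Third, injected molecules join into arrays. Separate intron fragments should therefore land near promoter copies, making recloning unnecessary.

So purify three short genomic PCR products spanning intron 1, introns 2–3, and intron 4. Inject each at 2–6 ng/µL alongside the linear sensor cassette at 50 ng/µL and myo-2p::mCherry at 2.5 ng/µL.

The recipe works, although this explanation remains an inference. Check gonadal fluorescence in ten or more animals across several lines, beside the genomic reporter and fragment-free lines. Finally, because dividing cells can lose arrays, calculate ratios only for clearly expressing gonads.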